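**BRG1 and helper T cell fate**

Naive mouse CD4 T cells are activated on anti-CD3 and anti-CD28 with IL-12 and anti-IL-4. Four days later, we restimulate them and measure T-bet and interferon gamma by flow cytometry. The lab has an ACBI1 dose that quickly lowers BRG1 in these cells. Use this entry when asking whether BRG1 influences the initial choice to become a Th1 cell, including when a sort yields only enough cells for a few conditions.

1. Hold cells in IL-7 with ACBI1 or DMSO for 24 hours before activation. Receptor signaling starts within minutes, so simultaneous addition could let BRG1, or its lingering effects on chromatin, support the decision and conceal its role.
2. Just before stimulation, measure BRG1, viability, CD62L and CD44. These show whether the cells are depleted, healthy and still naive.
3. Activate with compound and maintain it through day 4. Base the main conclusion on this group.
4. Delay the first dose to day 0, 1 or 2 in other cultures, without withdrawing it. This reveals how early depletion must begin.
5. Separately, withdraw compound from pretreated cultures on day 0, 1 or 2 and confirm BRG1 recovery. This reveals how long depletion must last.
6. Gate both markers together and track division, because poor proliferation can resemble altered fate.

With few cells, retain vehicle, continuous exposure, day 0 addition, and the first and last withdrawals. Treat these timings as provisional for T cells and adjust them using steps 4 and 5. Confirm genetically, because ACBI1 also targets SMARCA2 and PBRM1.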